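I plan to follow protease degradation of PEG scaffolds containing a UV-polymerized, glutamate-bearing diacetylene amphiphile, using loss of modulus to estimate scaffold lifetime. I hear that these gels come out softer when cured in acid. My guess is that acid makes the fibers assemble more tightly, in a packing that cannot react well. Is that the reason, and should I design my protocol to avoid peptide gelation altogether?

**Best answer:** The effect is real for one such peptide at least: pH 5 gives less polymer than pH 7 and roughly halves the irradiated composite's stiffness. Your packing explanation is possible, but so is clumping or precipitation, and the loss doesn't show that gelation itself interferes.

Plan around pH. Check your sequence by comparing UV-induced absorbance gains at pH 5, 7 and 9, and at 7 with your salt. Start with all ingredients at pH 7, confirm the cured modulus, and measure degradation against enzyme-free scaffolds, since buffer alone can soften them.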